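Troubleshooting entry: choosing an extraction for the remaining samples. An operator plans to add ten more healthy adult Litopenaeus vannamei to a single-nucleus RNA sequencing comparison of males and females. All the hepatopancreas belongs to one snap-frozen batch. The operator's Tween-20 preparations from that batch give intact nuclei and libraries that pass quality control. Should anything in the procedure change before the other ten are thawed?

No change is needed. Frozen hepatopancreas from this shrimp is normally best minced without detergent, because bench experience links Tween-20 preparations with nuclei too degraded to use. Here, however, the same batch already yields intact nuclei and passing libraries, so that damage is absent in this operator's hands. Switching midway would add a processing difference between samples with no fault to correct. Work quickly on ice, inspect each suspension with trypan blue, and reserve tissue in case a library fails. Continue with the established Tween-20 extraction.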